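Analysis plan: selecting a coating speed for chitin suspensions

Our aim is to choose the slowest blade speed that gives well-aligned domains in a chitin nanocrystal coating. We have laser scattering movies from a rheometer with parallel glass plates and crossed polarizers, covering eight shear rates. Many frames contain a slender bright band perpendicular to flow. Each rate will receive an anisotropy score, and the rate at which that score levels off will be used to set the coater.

Glass plates and optics can produce bands perpendicular to flow, even between crossed polarizers, and these can come and go as a plate turns. Scoring raw frames could thus base our speed on the fixture.

1. Before scoring, we will image the empty cell at several lower-plate rotations, and upper-plate rotations where possible, matching beam position, polarizers, exposure and gain. One blank could miss the band.
2. If bands appear, we will clean and remeasure. Persistent artifacts will be excluded as missing pixels, using sectors sized from the blanks and fixed across rates.
3. We will retain a band as structural only if it is absent from all blanks, survives cleaning and reloading, and tracks shear reproducibly.
4. We will score azimuthal contrast, (Imax − Imin)/(Imax + Imin), in one fixed ring outside the beam stop, checking stability against mask width. Rates with obscured peaks will be marked unresolved.
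5. We will estimate speed as the plateau's onset rate multiplied by the blade gap. If masking prevents this, we will measure birefringence before choosing.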